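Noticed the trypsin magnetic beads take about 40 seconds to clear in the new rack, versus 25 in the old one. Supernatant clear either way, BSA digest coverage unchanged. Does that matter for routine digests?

No, it doesn't matter. A clear supernatant and unchanged BSA coverage show that the beads are separating and digesting properly, and 15 extra seconds is negligible against the digest time. The new rack probably just has weaker magnets or holds the tubes slightly further from them.

Allow a minute on the rack before pipetting, update the protocol if it gives the old time, and carry on as usual.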